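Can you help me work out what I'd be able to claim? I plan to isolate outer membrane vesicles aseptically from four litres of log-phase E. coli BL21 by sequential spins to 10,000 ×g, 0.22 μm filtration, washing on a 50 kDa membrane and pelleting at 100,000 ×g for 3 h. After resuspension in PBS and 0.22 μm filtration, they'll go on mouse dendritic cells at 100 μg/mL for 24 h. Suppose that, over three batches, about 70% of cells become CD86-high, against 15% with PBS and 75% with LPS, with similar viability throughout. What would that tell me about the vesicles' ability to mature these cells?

Your vesicle wells differ from the PBS wells in everything that survives the preparation, so the first question is whether something else could be responsible. Live bacteria are unlikely after two filtrations, and washing and pelleting remove most soluble broth components. Some free LPS aggregates could co-purify, but the vesicles' own surface is rich in LPS, and at 100 µg/mL they supply far more than these cells need to respond. It is implausible that they are inert while a contaminant does all the work. Similar viability also argues against selective death producing a shift from 15% to 70%.

The comparison with LPS needs more care. The two stimuli aren't matched for endotoxin content, and both are probably near the response ceiling, so 70% against 75% doesn't show equal potency.

You could claim that your vesicle preparation reproducibly induces phenotypic maturation of mouse dendritic cells, measured by CD86, with about as many cells responding as to LPS at the doses tested and no evident loss of viability. The vesicles' own LPS is probably a major driver, which is part of how they work. Claiming activity beyond LPS would need endotoxin-matched titrations or TLR4-deficient cells, and claiming functional maturation would need cytokine or T-cell priming data.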